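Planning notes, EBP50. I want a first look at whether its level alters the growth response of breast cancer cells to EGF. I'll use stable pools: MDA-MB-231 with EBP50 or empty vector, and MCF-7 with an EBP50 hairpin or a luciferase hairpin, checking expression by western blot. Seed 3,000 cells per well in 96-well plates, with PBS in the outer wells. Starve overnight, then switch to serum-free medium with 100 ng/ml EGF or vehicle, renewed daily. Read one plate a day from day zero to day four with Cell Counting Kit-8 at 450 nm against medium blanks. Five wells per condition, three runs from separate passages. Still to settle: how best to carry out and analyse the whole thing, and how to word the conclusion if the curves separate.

Cell Counting Kit-8 measures reduction of WST-8 by cellular NAD(P)H, so absorbance reflects viable cell number multiplied by reducing activity per cell. Could EBP50 change that activity and mimic growth? A steady difference per cell cancels when each pool is compared with its own day zero and its own vehicle wells. To imitate curves that keep diverging, the metabolic difference would have to depend on EGF and keep building over four days. Altered growth is the likelier explanation for that pattern, so the assay suits a first look.

I'll confirm EBP50 levels at the passages used and run a cell dilution series to choose a dye incubation, probably one to two hours, that stays linear at day-four densities. Each pool will share plates with its matched control, with positions varied between runs. Day zero will be read after starvation, when EGF is first added. Medium changes will be gentle and identical for all wells, and I'll check attachment and confluence before each reading.

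For analysis, I'll subtract blanks, average the five wells and divide by that pool's day-zero value. The three runs are the replicates, giving n = 3. I'll plot all four curves for each line, then calculate the EGF-to-vehicle ratio for each pool and day. The main test will be the pool-by-EGF interaction on log-transformed day-four values, with run as a block, reported as a fold difference with its confidence interval. The two lines will be analysed separately.

If overexpression shrinks the response and knockdown enlarges it, I'll write: "EBP50 overexpression reduced EGF-stimulated growth in MDA-MB-231 cells, and EBP50 knockdown enhanced it in MCF-7 cells, as measured by CCK-8 over four days in serum-free medium." I'll reverse the verbs for the opposite result. If the pools separate by the same proportion with and without EGF, I'll report altered basal growth with no detectable change in EGF response.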